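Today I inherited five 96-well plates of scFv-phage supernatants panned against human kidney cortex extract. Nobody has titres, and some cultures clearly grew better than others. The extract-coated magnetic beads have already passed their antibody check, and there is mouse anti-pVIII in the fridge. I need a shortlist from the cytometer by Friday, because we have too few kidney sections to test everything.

Uneven growth worries me, since yields probably vary too. If I wash before staining, nonspecifically stuck phage will meet plenty of antibody, and I could end up shortlisting my best producers. Leaving the free phage present should flatten that background, probably because they compete for spare antibody. The mechanism is unproven and the support is from a single system.

So I'll begin with phage lacking scFv at 10^8 to 10^10/mL, trying both orders and keeping whichever gives the steadier baseline. A known kidney binder will show whether competition dims positives too much.

Assuming that holds up, each well gets 40 µL of beads bearing roughly 200 ng of protein and 100 µL of supernatant, overnight at 4°C. Next morning, with no spin or buffer change, I'll add anti-pVIII to 1 µg/mL for an hour's shaking at room temperature. Then I'll pellet, wash once with PBS and apply fluorescent secondary at about 4 µg/mL.

Clones with geometric means at least twice the control average, an arbitrary line, go forward for titring, sequencing and sections.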